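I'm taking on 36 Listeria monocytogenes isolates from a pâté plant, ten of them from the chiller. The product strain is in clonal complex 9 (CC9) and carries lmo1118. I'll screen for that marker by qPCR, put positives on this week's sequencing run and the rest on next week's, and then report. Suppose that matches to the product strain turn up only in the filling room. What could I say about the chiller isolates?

Sorting on a single feature makes me pause, because relatives without it get labelled as outsiders. Within one CC9 clone, some isolates can lack lmo1118 while their near twins keep it. If a negative ended an isolate's examination, a chiller match could be thrown away.

Here, though, the negatives go on next week's run. All 36 will have genomes before I report, so marker loss could only delay a match by a week. Assays for other complexes would add nothing.

I'll proceed as planned and call matches by genome-wide distance. With that result, I could say that none of the ten chiller isolates is the product strain.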